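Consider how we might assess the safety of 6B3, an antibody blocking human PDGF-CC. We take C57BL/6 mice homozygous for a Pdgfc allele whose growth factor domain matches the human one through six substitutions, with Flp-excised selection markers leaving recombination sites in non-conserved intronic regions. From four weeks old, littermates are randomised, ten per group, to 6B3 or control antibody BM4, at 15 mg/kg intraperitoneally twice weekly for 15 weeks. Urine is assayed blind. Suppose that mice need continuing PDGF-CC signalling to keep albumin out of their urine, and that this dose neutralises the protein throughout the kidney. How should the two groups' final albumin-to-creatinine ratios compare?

The comparison depends on control mice having working PDGF-CC for the antibody to remove. If the substitutions or residual recombination sites disabled the allele, both groups could already leak albumin, and 6B3 would have little further effect. That would require a severe loss of function, however. The substitutions recreate the natural human growth factor domain, which activates mouse PDGF receptor alpha, while the selection markers have been removed and short sites in non-conserved intronic sequence rarely disturb expression much. A modest reduction would still leave signalling to block, so masking is unlikely.

C57BL/6 mice are also relatively resistant to albuminuria, which could limit the size of a response. It should not abolish one here, because the premise is that these mice need continuing signalling to retain albumin. Neutralisation throughout the kidney is also given, and 15 weeks allows ample time for a leak to develop.

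The 6B3 group should therefore finish with higher albumin-to-creatinine ratios than the BM4 group, whose values should remain near the normal baseline for the strain. The size of the rise cannot be predicted from these facts, but it would represent on-target renal toxicity of PDGF-CC blockade.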